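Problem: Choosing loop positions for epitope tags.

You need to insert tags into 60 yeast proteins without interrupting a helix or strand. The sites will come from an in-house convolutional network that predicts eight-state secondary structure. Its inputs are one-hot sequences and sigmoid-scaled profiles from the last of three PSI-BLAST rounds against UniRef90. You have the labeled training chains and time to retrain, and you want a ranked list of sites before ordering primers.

Revisit the profiles before ranking sites, because every loop call depends on them. Later search rounds recruit distant relatives whose local structure can differ from the query's, which probably dilutes the signal. Accuracy tends to slip with each round, and using rounds 1 and 2 together can recover a point or two over round 3 alone.

1. Search every full sequence, including the training chains, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and name the output with `-out_ascii_pssm`. Without the last-round flag, the saved profile lags one round behind the hits.
2. Allow thousands of hits, since the top few may be near duplicates. An inclusion E-value of 0.001 is a conventional starting point.
3. Inspect a few chains to confirm that both profiles were written. Where a search converges early, use its first profile twice.
4. Join the two 20-column log-odds blocks to the one-hot encoding, giving 40 profile features per residue. Keeping round 1 is the essential change. Do not substitute the percentage columns, which can cost a couple of points. Leave out the sigmoid too, since it flattens strong scores, although that gain is small and less certain.
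5. Retrain, and compare the stack with each round alone and with your existing input on validation chains. Compare raw and sigmoid scores as well. Results are mixed between labs, so use several seeds and bootstrap over chains before accepting a difference. If many chains have few hits, try appending round 3 on a subset.
6. Evaluate the chosen model once on chains below 25% identity to all training and validation chains. A heavily reused validation set can flatter accuracy by a few points.
7. Run that model on the yeast proteins, and favor stretches where the summed helix and strand probabilities stay low. Confirm experimentally that the tagged proteins still function.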